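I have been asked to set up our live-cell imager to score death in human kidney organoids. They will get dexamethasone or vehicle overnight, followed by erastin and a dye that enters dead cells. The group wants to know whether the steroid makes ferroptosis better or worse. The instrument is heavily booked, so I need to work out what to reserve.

Dexamethasone's effect can change sign during erastin exposure. In a human proximal tubular line, pretreated cells die more than vehicle controls at 16 h and less at 24 h. Organoids may behave differently, but one scan could never tell me, and I can't assume an early excess will last. I need steroid and vehicle wells from the same batch, compared as killing begins and again once the vehicle organoids are badly damaged. I'll reserve both scans for each of three independent batches and write down the direction at each time.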